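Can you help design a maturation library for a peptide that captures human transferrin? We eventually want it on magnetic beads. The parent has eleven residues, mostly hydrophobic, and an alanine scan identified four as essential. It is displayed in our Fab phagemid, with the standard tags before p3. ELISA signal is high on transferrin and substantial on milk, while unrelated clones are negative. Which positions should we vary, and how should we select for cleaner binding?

Settle the display construct before ordering the library. Your milk signal may arise from the parent combined with the long tagged linker, which unrelated clones cannot rule out. Selecting against milk in that vector could remove good binders to solve a problem the beads would never have.

1. Rebuild the parent. Delete the tags and any intervening amber codon by inverse PCR, leaving the signal peptide, parent, three alanines and p3. Detect with anti-phage antibody. Extend the spacer only if transferrin binding is lost.

2. Compare the two formats. Serially dilute both from equal virion concentrations onto transferrin and milk-only wells, alongside each vector without peptide.

3. Let that result decide the project. Lower background with retained target binding means the library belongs in the short vector. Persistent background means you should investigate affinity for plastic or milk components first, since the parent may really be sticky.

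4. Design the variants. Preserve the four essential residues and randomize positions that tolerated substitution. Give every member the same first residue, such as glycine if tolerated, so signal cleavage varies less.

5. Select for one round, twice independently, to reduce the advantage of fast growers. Deep-sequence the starting pool and both eluates. For each complete peptide, calculate enrichment = eluate frequency / input frequency. Take those enriched in both selections into ELISA, because enrichment alone does not establish binding.

6. Synthesize the best variants and test their selectivity on your magnetic beads. Include the parent and any earlier leads, as the order of merit can change off phage.

Treat three alanines as a starting point. The supporting evidence covers a single peptide, vector and blocker, with no comparison of intermediate or glycine-serine spacers, and the mechanism is unknown. A buried binding site may need more reach. Step 2 checks this before you pay for a library.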